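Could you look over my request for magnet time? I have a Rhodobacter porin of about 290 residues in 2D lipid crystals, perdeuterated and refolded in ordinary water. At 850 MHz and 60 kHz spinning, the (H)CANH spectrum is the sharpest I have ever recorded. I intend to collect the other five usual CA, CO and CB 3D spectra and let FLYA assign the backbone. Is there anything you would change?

Request time for two more experiments now. Even with sharp lines, a porin this large has coinciding amides and similar carbon shifts, so your six spectra might leave three quarters unassigned.

Run brief sensitivity tests, then add 4D (H)COCANH and (H)(CO)CACONH if they are affordable. They link residues through CO and CA jointly. Otherwise, add 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which avoid carbon matching. Either complete pair could give about twice the coverage, although experience is limited. Feed FLYA the lists incrementally, and finish by hand when extra spectra stop helping.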